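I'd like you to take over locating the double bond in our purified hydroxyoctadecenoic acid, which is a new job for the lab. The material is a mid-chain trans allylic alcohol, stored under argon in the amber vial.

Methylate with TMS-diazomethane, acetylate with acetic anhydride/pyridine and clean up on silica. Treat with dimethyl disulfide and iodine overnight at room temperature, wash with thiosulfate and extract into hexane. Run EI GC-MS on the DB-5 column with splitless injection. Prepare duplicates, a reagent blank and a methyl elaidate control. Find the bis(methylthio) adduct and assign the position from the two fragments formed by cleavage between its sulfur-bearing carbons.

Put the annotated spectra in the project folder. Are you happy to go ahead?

The assignment needs simple addition across the original double bond to outrun every competing reaction, so we should compare those routes. Reagent supply is unlikely to limit us, since neat dimethyl disulfide is roughly 11 M against probably millimolar lipid. Argon and amber glass make prior oxidation unlikely, and methylation, acetylation and brief silica contact should preserve the alkene.

The difficulty is the acetate next to that alkene. Trans double bonds already add dimethyl disulfide relatively slowly, and an adjacent electron-withdrawing oxygen slows electrophilic attack further. As a rough illustration, if elaidate reaches 90% conversion overnight, a tenfold slower substrate reaches only about 20%. Meanwhile, iodine can promote loss of the allylic acetate, allowing sulfur to attack either end of the allyl system. Any sulfur-bridged intermediate also has an acetate carbonyl held beside it, which can compete even with a solvent-level reagent.

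We therefore risk getting substituted or rearranged products with little of the expected bis(methylthio) adduct. Some could give plausible fragments that misplace the bond by a carbon. Heating or waiting longer would probably encourage those routes too. Elaidate has no allylic leaving group, so it could work perfectly while both sample duplicates fail.

We can instead let the oxygen direct fragmentation. An allylic trimethylsilyl ether cleaves mainly on the side away from the double bond, giving a strong ion containing both groups. For example, the 9-hydroxy-10-ene methyl ester should give m/z 227, and the 10-hydroxy-8-ene should give 271. Once we know the hydroxyl position independently, that ion tells us which side holds the alkene.

I'm happy to take this on, but I think the disulfide route is more likely than not to fail or be ambiguous. I would make two changes: run the methyl ester as its trimethylsilyl ether instead, and hydrogenate an aliquot before silylation to fix the hydroxyl position. I'm fairly confident those paired spectra will locate the bond.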